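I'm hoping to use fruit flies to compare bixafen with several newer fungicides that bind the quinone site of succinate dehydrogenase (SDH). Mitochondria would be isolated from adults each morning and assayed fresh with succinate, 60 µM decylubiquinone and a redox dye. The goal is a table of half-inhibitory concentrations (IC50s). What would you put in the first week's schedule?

The customary approach runs every curve in one quinone-supplemented mixture, which cannot reveal whether the supplement influences potency. It does influence bixafen's potency in freeze-thawed honeybee mitochondria and HEK293 cells. Fresh fly mitochondria remain an open case, and the same behavior there would make your table specific to the recipe.

Spend the first days establishing succinate-driven cytochrome c reduction at 550 nm, which requires no extra quinone. Make sure cytochrome c can reach the inner membrane, since intact outer membranes exclude it. Then test each compound near its IC50, with and without 80 µM decylubiquinone. Include replicates and matched solvent controls, subtract malonate blanks, and compare percent inhibition.

Next, bypass SDH using 20 mM glycerol-3-phosphate and antimycin blanks. Follow any inhibition with a direct complex III assay at stated decylubiquinol. If either control IC50 is near the succinate value, note that complex III may contribute.

**"Does anybody actually know why quinone has this effect?"**

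The mechanism is unsettled. Binding-site competition is favored, with inhibitor trapping or a different rate-limiting step as alternatives. You can act without resolving that: allow quinone in the tested assay if inhibition is unchanged, and otherwise build your table without it.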